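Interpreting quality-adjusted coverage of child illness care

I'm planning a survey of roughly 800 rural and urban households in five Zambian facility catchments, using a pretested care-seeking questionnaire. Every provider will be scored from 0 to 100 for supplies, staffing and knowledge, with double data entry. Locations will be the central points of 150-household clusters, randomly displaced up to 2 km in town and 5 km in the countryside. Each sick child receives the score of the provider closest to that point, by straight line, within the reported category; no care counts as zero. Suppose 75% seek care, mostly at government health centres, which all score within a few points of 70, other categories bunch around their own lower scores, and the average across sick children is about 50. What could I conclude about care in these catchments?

An error that escaped pretesting and double entry would most plausibly arise at linkage. Cluster centres displaced by up to 5 km could assign many children to a provider they never visited. However, matching stays within the reported category, where scores are nearly identical. Even if half of those seeking care were mislinked, each by five points in the same direction, the average would shift by only 0.75 × 0.5 × 5, or about two points. The real shift is probably smaller, because errors would partly cancel.

Misreporting the provider category could cross a larger score gap. Yet misclassifying a tenth of care seekers across an illustrative 30-point gap would also move the average by only about two points, and government health centres are usually easy to recognise.

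Quality-adjusted coverage of about 50 out of 100 is therefore a sound estimate for these catchments. With 75% seeking care, the providers used average about 67. Roughly 25 points are lost because no care is sought, and another 25 because providers fall short on supplies, staffing and knowledge, so both gaps deserve attention. The figure describes care seeking weighted by provider readiness, and does not mean that half of sick children received correct treatment.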